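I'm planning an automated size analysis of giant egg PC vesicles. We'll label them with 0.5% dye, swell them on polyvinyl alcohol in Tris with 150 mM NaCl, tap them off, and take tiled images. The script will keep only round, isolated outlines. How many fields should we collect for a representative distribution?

Your analysis requires separate objects, so first ask whether the harvest delivers them. Material that grows tightly packed on a surface can stay packed when shaken loose.

For DOPC, tapping gives singles in low salt, but at your concentration it tears clusters from a layer of attached domes. Nobody has established why. Egg PC may well behave similarly. Your script would then discard the clusters and describe whatever remained, and extra fields wouldn't correct that selection.

Try a light, even coat of lipid, 5 µl of 1 mg/ml across a 22 mm circle. Swell in 1 ml and harvest by gently pipetting 200 µl just above the surface, with neither taps nor sonication. Compare that with a tapped chamber, scoring single, clustered and defective vesicles by eye, and set the number of fields from the density of singles in the cleaner preparation.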